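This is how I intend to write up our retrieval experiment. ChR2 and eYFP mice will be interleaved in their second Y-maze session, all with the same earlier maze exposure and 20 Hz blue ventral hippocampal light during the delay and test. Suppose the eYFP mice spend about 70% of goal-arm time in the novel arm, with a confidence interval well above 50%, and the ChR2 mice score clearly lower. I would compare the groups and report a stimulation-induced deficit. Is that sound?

Yes, with those results it would be. The danger with this light schedule in a repeat session is that opsin-free mice score at chance, leaving no preference from which to measure a deficit. In the outcome you describe, concurrent controls are well above chance with the same light and the same history. Whatever illumination or retesting may contribute, your assay would have a working baseline, and both groups would share those influences.

Calculate each animal's novel-arm share of goal-arm time and apply your preset exclusions. Report the eYFP test against 50%, followed by the planned comparison between groups, with the difference and its confidence interval. Show the individual scores and the usual locomotion measures. State the light timing and previous maze exposure in the methods, so readers can see that they were matched.

Such data would call for no additional laser-off cohort or change of schedule. Run the comparison as outlined, and report that stimulation during the delay and test reduced spatial novelty preference.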